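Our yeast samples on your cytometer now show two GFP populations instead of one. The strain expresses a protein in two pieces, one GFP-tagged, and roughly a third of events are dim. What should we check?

If the pieces are on plasmids, my best bet is plasmid loss. A third of cells lacking one is plausible even under selection, especially with 2-micron vectors. Run an untagged strain and a previously uniform GFP strain at the same settings, then check these in order:

1. If the dim peak overlaps the untagged control, suspect loss of the GFP construct. Plate on YPD and replica plate onto each single selection to see whether the fraction missing a marker matches. Restart from frozen stock in fresh medium selecting for both.
2. If it sits above background, those cells may have lost the untagged partner, leaving the GFP piece unstable. The same plates will show this.
3. Dead or starved cells may be dim. Add propidium iodide at about 2 µg/ml, and repeat at an OD600 of 0.3 to 0.6.
4. Clumps and budded cells can form a brighter peak. Sonicate briefly and gate singlets.
5. Inducible promoters can respond unevenly. For GAL, pregrow in raffinose and induce longer.

If the GFP control also splits, or fluorescence jumps when plotted against time, have the fluidics cleaned and checked with beads.

Should the split persist, test four to six single colonies. Uniformly bright or dim clones indicate a mixed stock, so refreeze a bright one. If every clone splits again, integrate both constructs.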